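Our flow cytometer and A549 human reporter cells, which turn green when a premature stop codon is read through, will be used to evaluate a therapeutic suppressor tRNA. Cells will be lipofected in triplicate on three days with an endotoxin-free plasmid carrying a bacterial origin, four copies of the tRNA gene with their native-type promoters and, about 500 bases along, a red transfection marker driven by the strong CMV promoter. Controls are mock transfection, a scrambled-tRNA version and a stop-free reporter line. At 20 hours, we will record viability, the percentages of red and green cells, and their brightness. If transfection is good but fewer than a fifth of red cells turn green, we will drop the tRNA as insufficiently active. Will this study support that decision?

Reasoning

Dropping the tRNA assumes that a red cell contains plenty of it and has had time to turn green. Could poor delivery or toxicity undermine that? Counting within red cells largely handles delivery, while viability, mock transfection and the scrambled version should expose damage and background fluorescence. Neither worries me much.

But does red mean that the tRNA is being made? The marker is transcribed by RNA polymerase II from CMV, whereas the tRNA genes depend on polymerase III and its own factors. They sit only about 500 bases apart on a circular molecule. Strong polymerase II activity can inhibit nearby tRNA genes, through transcription running across them or changes in local chromatin and supercoiling. The very promoter that certifies good transfection could therefore be reducing the dose. Four copies offer limited protection because they share that neighborhood. Would the controls notice? The scrambled version stays dark whether expressed or not, and the stop-free line needs no suppressor, so neither would.

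Is the stop-free line a fair guide to brightness? It has accumulated green protein over many generations. The test cells have 20 hours to take up DNA, make, process and charge the tRNA, read through the stop and mature the fluorophore. Red needs fewer steps and comes from many strongly expressed templates, so cells can be red well before they are detectably green. The premature stop may also lower reporter message levels, depending on the construct. Slow accumulation and reduced tRNA expression would both push cells below the green gate, making a fixed cutoff of one fifth liable to reject a useful molecule.

A strong green result would be believable, but I am fairly confident that a weak one would not justify dropping the tRNA, although I cannot tell how much interference this plasmid will suffer. Before applying the cutoff, compare it with a tRNA plasmid lacking the CMV cassette, supplying the red marker on a separate plasmid, and extend the readings to 48 hours.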